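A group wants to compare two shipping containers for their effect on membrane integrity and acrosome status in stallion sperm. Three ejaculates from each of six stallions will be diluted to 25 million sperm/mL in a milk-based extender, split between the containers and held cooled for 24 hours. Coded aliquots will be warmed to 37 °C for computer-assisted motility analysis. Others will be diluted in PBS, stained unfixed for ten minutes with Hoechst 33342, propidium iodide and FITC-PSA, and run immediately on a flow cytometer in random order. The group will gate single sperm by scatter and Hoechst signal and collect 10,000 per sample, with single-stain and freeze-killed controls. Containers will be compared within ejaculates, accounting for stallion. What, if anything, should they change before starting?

Each ejaculate is split between the containers, so differences among stallions and collection days largely cancel. Coding and random running order protect against handling bias. What remains is whether the preparation could create or conceal a difference in damage.

Milk protects sperm, but it also brings particles that scatter light. Those particles generally lack DNA, so the Hoechst gate should exclude them. Hoechst can affect motility at high exposure, but motility is measured in separate aliquots. Spillover between fluorescein and propidium iodide is covered by the single-stain controls.

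The extender also carries glycoproteins and usually glucose, which could occupy some of the PSA, a lectin that binds mannose and glucose. That deserves thought, because weak staining could hide damaged acrosomes in both containers. However, free glucose competes weakly, dilution in PBS lowers its concentration, and exposed acrosomal contents offer abundant binding sites. Washing would remove the extender, but centrifugation could damage or lose the very cells they want to count.

PBS itself offers no fuel and little protection, although ten minutes with some extender carried over should do little harm. It also lacks the bicarbonate that encourages capacitation. Warming to 37 °C could add stress, but that step belongs only to the motility samples.

Does PSA need fixed cells? After permeabilization it labels intact acrosomes, whereas in unfixed sperm it reaches the contents only when the acrosome has opened. Here a bright cell therefore means a damaged or reacted acrosome, which is the reading they want. Leaving cells unfixed also keeps propidium iodide meaningful, and running immediately limits further deterioration.

I would start with the design unchanged. When preparing the planned freeze-killed control, use extended semen at the same dilution as the samples, and confirm on the first run that it gives a clearly PSA-positive population. I am quite confident the comparison will be fair, though six stallions may leave a very small difference unresolved.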